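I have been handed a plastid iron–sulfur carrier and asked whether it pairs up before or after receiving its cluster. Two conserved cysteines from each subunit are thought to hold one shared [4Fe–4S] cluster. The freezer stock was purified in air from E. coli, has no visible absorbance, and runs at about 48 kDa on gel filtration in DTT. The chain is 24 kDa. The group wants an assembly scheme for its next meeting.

First I need to strip this stock of metals and size it again. Colorless zinc could be joining the very cysteines meant for the cluster, and DTT would leave that bridge intact. I could double the apo size and draw the scheme backwards.

I will incubate an aliquot overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, since brief EDTA may not suffice. Treated and untreated samples then go over one calibrated column at matched concentrations in degassed, reducing buffer.

I also need the cysteine-to-alanine mutant, with folding checked by circular dichroism. If those residues form the bridge, it should be monomeric with or without chelator.

Then I will remove the chelator, reconstitute anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, desalt, and promptly measure size, iron and sulfide. If stripped wild type goes from monomer to colored dimer while the mutant stays monomeric, I can draw cluster-driven pairing. A dimer surviving mutation and verified stripping probably has a real interface.

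The precedent is thin and the metal only inferred, so I will request elemental analysis before and after chelation.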